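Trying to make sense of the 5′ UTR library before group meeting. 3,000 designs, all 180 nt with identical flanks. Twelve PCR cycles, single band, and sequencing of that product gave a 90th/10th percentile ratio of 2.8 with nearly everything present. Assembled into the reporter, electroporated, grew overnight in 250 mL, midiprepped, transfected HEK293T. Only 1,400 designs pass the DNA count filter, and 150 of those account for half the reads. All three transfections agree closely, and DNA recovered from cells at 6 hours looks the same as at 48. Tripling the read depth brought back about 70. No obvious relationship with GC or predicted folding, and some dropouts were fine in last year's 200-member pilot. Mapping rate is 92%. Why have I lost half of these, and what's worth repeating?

My best bet is a bottleneck at assembly or electroporation, with uneven growth in liquid adding to the skew. Cloning can reshape a pool more than PCR does, even when the inserts share their length and flanks, so your ratio of 2.8 was a best case for the plasmid library. The matching transfections and time points suggest that the plasmid was already skewed. Dropouts that worked in the pilot, with no GC or folding trend, fit chance loss. More reads or transfections won't rescue it.

Your data can't yet separate too few transformants from unequal insertion or overgrowth. Sequence the midiprep directly, using plenty of template, compare it with the PCR pool at equal read depth, and look up the transformant count if you plated a dilution. Recovering half the designs by chance would imply only a few thousand founders, and a dense overnight culture looks the same whether it began with thousands or millions. If you had hundreds of thousands, with little vector background, suspect growth competition or an assembly bias, and check the dropouts for your cloning enzyme's site. If the midiprep is unexpectedly even, look at the shared readout PCR, particularly low template input or excess cycles.

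Assuming the midiprep is skewed, repeat from assembly using your existing PCR product. Retransforming the midiprep would only copy the losses. Desalt the assembly, use fresh commercial electrocompetent cells, and pool several electroporations. Aim for at least 300,000 transformants, ideally a million, counted by dilution plating after a one-hour recovery. Include a no-insert control and a supercoiled plasmid control. Poor yield from the supercoiled control points to the cells or pulse, while good control yield with few library colonies points to assembly, so remake the cut vector.

Grow on large plates at 30 °C, scrape, and prep directly. Sequence before transfecting, looking for over 95% of designs and a percentile ratio near 5 or better. If the same designs disappear again despite good coverage, the loss is sequence dependent, and I'd clone those as a separate subpool.

For group meeting, show the PCR and recovered DNA distributions together. The well-covered designs still give usable preliminary data.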